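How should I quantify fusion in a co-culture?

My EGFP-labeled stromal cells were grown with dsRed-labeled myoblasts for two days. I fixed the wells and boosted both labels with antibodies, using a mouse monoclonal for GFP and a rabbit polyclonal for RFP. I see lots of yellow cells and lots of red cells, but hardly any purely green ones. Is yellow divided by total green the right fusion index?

That ratio works only if unfused stromal cells stain purely green. Their near absence is a warning, because some rabbit RFP antibodies also pick up EGFP. You could see yellow and red cells with no fusion whatsoever.

Plate each line by itself, then fix, stain with everything and photograph as before. Yellow cells in the stromal-only well cannot be hybrids. Check both faint and bright cells, and if you find red signal, run a well lacking anti-RFP. Losing the signal implicates that antibody, whereas keeping it suggests the secondaries, bleed-through or autofluorescence. This cross-reaction is only thinly documented, so test before assuming it.

If it is confirmed, use another antibody that passes both single-line controls, or image native fluorescence, at some cost in sensitivity. Recount using thresholds that keep stromal cells red-negative and myoblasts positive.

The old antibody could still distinguish cells known to carry one reporter each, with any green cell counted as EGFP-expressing. Fusion puts both reporters in one cell, so that shortcut cannot answer your question.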